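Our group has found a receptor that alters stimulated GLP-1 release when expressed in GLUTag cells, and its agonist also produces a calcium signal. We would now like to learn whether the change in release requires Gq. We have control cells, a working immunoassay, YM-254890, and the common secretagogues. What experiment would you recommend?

The customary design adds YM to forskolin/IBMX-stimulated cells, but YM inhibits that secretion independently of your receptor, even at 100 nM. This can mimic blockade of a stimulatory receptor or mask rescue from an inhibitory one. The mechanism is unknown.

Start instead with 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. It activates protein kinase C directly, and the resulting release withstands YM.

Use your calcium assay to find the smallest YM concentration giving almost complete block, trying 100 nM for 15–30 minutes first. In both cell populations, measure release at rest, with PMA, and with PMA plus agonist, each with and without inhibitor. Proceed only if YM leaves PMA's response intact and the receptor's effect is detectable. Should PMA obscure the effect, 50 mM KCl is a less validated fallback.

Express the effect as 100 × (PMA plus agonist / PMA − 1), giving vehicle and YM their own denominators. Reproducible weakening implicates Gq, whereas no change despite calcium blockade points elsewhere.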